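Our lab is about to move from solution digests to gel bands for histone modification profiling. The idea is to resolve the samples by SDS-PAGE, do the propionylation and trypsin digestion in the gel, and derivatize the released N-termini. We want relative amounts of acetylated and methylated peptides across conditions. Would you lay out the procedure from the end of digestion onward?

The main change is to label with fresh 5% phenyl isocyanate (PIC) for 90 minutes. The familiar 1% for 60 minutes leaves an appreciable part of a gel-extracted, propionylated histone digest unlabeled, for reasons that remain unknown. The signal is then shared between two forms, and the labeled peaks you measure are smaller.

1. Draw the peptides out of the gel with 50% acetonitrile, repeat with pure acetonitrile, and pool the liquid. Skip the formic acid found in many extraction protocols, because the reaction requires unprotonated amines.
2. Evaporate until less than 3 µl remains, and top up to 9 µl with water.
3. Set the pH to 8.5 with 1 µl of 1 M triethylammonium bicarbonate.
4. Just before use, dilute 5 µl of PIC into 95 µl of acetonitrile. Its vapor is toxic, so handle it in a fume hood.
5. **Add 3 µl of this 5% solution to the 10 µl sample and incubate at 37 °C for 90 minutes.** This converts more of each peptide to the labeled form, although the reaction may still fall short of completion.
6. Acidify with 8 µl of 1% trifluoroacetic acid, then desalt the mixture.
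7. Use a 50-minute LC gradient from 10% to 45% solvent B (80% acetonitrile, 0.1% formic acid). It resolves the labeled forms of H3 73–83 better than a 0–35% gradient.
8. Specify N-terminal PIC, +119.0371 Da, as variable in the database search. Making it fixed would conceal whatever stayed unlabeled.
9. Integrate the labeled peaks, and express each modified form as a share of all labeled forms of that peptide.

Keep the established 1% recipe for any histones you still digest in solution, and write 5% for 90 minutes into your gel protocol.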